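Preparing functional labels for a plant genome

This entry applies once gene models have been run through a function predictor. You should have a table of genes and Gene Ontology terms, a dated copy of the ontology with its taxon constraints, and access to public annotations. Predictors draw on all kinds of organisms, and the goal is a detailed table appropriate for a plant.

Your first instinct may be to delete non-plant branches. Resist it, because some curated plant terms descend from or regulate those processes.

1. Pool experimental terms across green plants, since single species leave gaps.
2. Add plant-only terms for coverage, then all ancestors for structure.
3. Review constraint conflicts individually, since either side may be wrong. Keep genuine biology and rebuild ancestors after rejections.
4. Move excluded predictions to their most specific allowed ancestors along every path, preserving information as hypotheses.
5. Test against held-out experimental annotations, because accuracy gains are unproven.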